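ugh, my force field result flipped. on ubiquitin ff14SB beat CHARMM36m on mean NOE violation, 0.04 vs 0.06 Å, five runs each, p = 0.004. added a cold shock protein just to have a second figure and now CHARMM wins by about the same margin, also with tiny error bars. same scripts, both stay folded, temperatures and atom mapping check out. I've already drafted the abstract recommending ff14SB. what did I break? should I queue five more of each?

You probably broke nothing. Force field rankings often change between proteins, and you have already checked the obvious mistakes. Your p value says that the difference is reproducible on ubiquitin under this protocol, but for a general recommendation your sample size is the number of proteins, which is two. Don't queue five more of each, as they would most likely just sharpen both opposing results.

Here is how I'd spend the time instead.

1. Pool each set of five runs before calculating violations, since NOEs are ensemble averages and separate scoring can overstate them. Then break down the difference by restraint. A gap of 0.02 Å across 1,000 restraints could be just ten distances off by 2 Å. A cluster on one residue may be a misassignment, so apply any justified correction to both force fields and report both versions. If one loop or a few side chains decide the winner, report that, and check whether they ever change conformation. Runs from one starting model can share a trapped state and give deceptively small error bars.
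2. Score something independent, such as scalar couplings, residual dipolar couplings or order parameters, all available for ubiquitin. NOE upper bounds are loose and can reward rigidity, so a slightly lower violation need not mean a better ensemble. Add hydrogen bonds, surface area and secondary structure, since one metric can improve while another worsens.
3. If you want a general recommendation, put the compute into more proteins. Aim for dozens with varied folds and good restraint lists, at three runs per force field, as six to ten may not resolve a gap this small. Choose the set and metrics before seeing results, and keep both current proteins in it.
4. Calculate one force field difference per protein for each metric and plot them all. Get the confidence interval from a mixed-effects model with force field fixed and protein random, nesting replicates for unpooled metrics. If it spans zero, its width tells readers how large an overall advantage remains plausible. Check that any winner survives leaving out each protein.

The abstract does need to change. If you have to submit now and the flip survives step 1, you could write: "ff14SB gave lower NOE violations for ubiquitin and CHARMM36m for a cold shock protein, showing that a reproducible ranking on one protein need not transfer to another." That is a useful result, and your second figure is the evidence for it.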